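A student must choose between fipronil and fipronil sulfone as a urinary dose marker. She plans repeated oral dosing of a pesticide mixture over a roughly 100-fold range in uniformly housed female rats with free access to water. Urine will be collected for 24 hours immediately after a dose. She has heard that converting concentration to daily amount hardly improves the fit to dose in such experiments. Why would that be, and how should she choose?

**Question 1. Why does allowing for urine volume achieve so little?**

The effect is real in these rats, but its cause is unsettled. Most polar metabolites improve by mere hundredths in R², and parent compounds and certain metabolites are reported to get worse. Perhaps identical housing and a whole day's collection leave little dilution to remove. Alternatively, dilution may matter while the score conceals it. Linear R² over a wide range depends heavily on the highest doses, so real noise could disappear with hardly any change, and small movements either way could be chance. She cannot conclude that dilution is unimportant, nor can she assume that amount is better.

**Question 2. How can she tell whether either compound should be converted?**

She first graphs volume against dose, using per-kilogram volumes and amounts throughout if the rats differ in weight. If volume changes with dose, she reports both measures, since they then carry different signals.

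Otherwise, for each compound, she removes the dose-group means from log concentration and log volume and regresses the former on the latter. Because log amount is the sum of those two logs, converting changes the within-group variance by (1 + 2b) times the variance of centred log volume, where b is the slope. A slope convincingly below −0.5 thus means less log-scale scatter, and she tries amount first even if linear R² stays put. With any other result she retains concentration, adding a sensitivity analysis on amount when the interval covers −0.5.

**Question 3. Which compound should she monitor?**

Her data must decide, because being a metabolite does not guarantee that the sulfone tracks dose well or benefits from conversion. She should compare linear fit, Spearman correlation and overlap between adjacent groups, then adopt the compound that best distinguishes her doses, in ng/mL unless amount has shown a clear benefit.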